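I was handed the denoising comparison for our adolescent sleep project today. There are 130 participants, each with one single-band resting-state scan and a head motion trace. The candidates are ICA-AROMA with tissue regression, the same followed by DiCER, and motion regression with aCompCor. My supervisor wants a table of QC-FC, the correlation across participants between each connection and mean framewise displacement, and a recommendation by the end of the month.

My first thought was three jobs and three scores. But ICA starts randomly, so each launch removes different components. Will 130 people wash that out? No, and DiCER magnifies it by building its regressors from whatever remains. I should allow for signed mean QC-FC wandering by around a tenth, enough to change my recommendation. Locking the seed would preserve one arbitrary answer, and bootstrapping that answer would hide the others.

So I will freeze the inputs and settings, run AROMA with ten logged seeds per person, and verify that the decompositions differ. Each repetition gets fresh tissue signals, DiCER regressors, filtering and connectivity, then its own cohort score. I must not average the matrices first, as that would test another pipeline. The deterministic aCompCor candidate needs one pass.

My table will give the mean, minimum and maximum over runs for both signed mean and median absolute QC-FC. If aCompCor lands within a range, I will write that the ranking depends on the run. I will also check distance dependence and preserved signal before recommending anything.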